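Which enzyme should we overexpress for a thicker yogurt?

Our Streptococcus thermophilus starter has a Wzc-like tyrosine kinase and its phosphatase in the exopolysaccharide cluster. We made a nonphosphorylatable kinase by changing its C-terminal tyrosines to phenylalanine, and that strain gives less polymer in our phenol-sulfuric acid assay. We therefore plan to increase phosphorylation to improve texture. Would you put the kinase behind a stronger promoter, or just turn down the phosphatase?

Hold off on both, because you may need less phosphorylation. In these kinases, an unphosphorylated tail tyrosine can grip the next subunit through its hydroxyl. Phenylalanine lacks that hydroxyl, so it can loosen the oligomer just as phosphate does. Your poor producer could be imitating the very state you plan to increase.

Keep the tyrosines and make three strains: a kinase with its catalytic Walker A lysine changed to alanine, a phosphatase deletion, and the double mutant. Keep the kinase gene in place, since export may need the protein. Assay all three beside your starter.

If the inactive kinase gives more polymer and the deletion gives less, engineer toward lower phosphorylation. The opposite pattern supports your current plan. If both give less, cycling may matter, though protein loss or poor nucleotide binding could also be responsible. The double should resemble the inactive kinase if the phosphatase works by undoing its activity.

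Blot for kinase abundance, and check that the deletion strain's phosphotyrosine band disappears in the double. The direction varies among organisms, so settle yours before choosing promoters.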